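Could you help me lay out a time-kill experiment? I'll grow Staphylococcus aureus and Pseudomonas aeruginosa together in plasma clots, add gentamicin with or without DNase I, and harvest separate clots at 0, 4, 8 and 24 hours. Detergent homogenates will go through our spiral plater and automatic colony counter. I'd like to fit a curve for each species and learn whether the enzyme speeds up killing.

Most people would overlay the two curves and favor the steeper one. However, DNase I raises S. aureus counts in these clots even when gentamicin is present, so the combination may look slower. It frees single cells from clusters, which is the probable cause. Your counter sees one colony whether it grew from one cell or a dozen.

1. At every harvest, have untreated, DNase-only, gentamicin-only and combination clots.
2. Collect the treatment fluid and rinses along with each homogenate. Wash the cells free of gentamicin and plate on media selective for each species.
3. Express the summed counts per whole clot. Any mass lost over the day would inflate a per-gram curve.
4. Before the main run, wash the homogenate of a clot given no enzyme and split it. Add DNase I to one portion and buffer to the other, for too short a time to allow growth. Look at both by microscopy and spiral-plate them.
5. If both contain few clumps and count alike, keep your processing and regard higher counts as probably real. If clumps survive, try stronger dispersal and repeat the check. If digestion gives smaller clumps and more colonies, your processing is undercounting.
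6. For undercounting, the first thing to try is a brief digestion or mild sonication of washed samples from every arm and time. Plate an already dispersed suspension before and after that step to make sure it does not kill.
7. During the run, inspect the suspensions at each harvest to see that clump sizes match.
8. Plot the DNase-only curve beside the untreated one. It shows when the enzyme shifts counts, but even clot images will not tell you why. Leave it unsubtracted, because S. aureus may really grow better as P. aeruginosa declines.
9. Fit the curves to counts from equally dispersed suspensions, and credit the enzyme with faster killing of any species whose combination curve falls clearly faster than with gentamicin alone.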